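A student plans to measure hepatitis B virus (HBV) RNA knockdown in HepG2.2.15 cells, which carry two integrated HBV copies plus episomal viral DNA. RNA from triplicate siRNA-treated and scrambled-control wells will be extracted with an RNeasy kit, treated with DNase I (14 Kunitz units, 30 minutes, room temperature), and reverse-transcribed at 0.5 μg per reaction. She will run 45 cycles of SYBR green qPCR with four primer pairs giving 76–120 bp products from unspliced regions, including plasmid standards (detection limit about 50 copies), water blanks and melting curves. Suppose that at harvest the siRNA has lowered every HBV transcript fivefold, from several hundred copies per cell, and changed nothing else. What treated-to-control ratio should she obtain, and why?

I first need to know what these primers can amplify. They target unspliced regions, so they can't distinguish cDNA from viral DNA, and neither water blanks nor melting curves would reveal the difference. Any surviving DNA would add the same background to both groups and push the ratio towards one.

How much would matter? If the background is a fraction b of the control cDNA signal, the ratio becomes (0.2 + b)/(1 + b). To reach 0.3, b must be about 0.14, meaning tens of DNA copies per cell surviving the whole procedure. The two integrated copies couldn't supply that. Episomal and encapsidated DNA might start at roughly tens to hundreds of copies, but the column favours RNA, lysis opens the capsids, and 30 minutes with 14 units of DNase is a substantial digestion. I'd estimate around a copy per cell or less remains, giving a ratio of about 0.21 even allowing for incomplete reverse transcription.

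Could the treated samples fall below detection? At roughly 10–20 pg of RNA per cell, 0.5 μg represents tens of thousands of cells, so millions of transcripts remain after knockdown. Even a small portion of that cDNA far exceeds 50 copies and will amplify long before cycle 45.

I therefore expect a treated-to-control ratio of about 0.2 with all four primer pairs, a delay of roughly 2.3 cycles. Transcript overlap doesn't alter this, because every transcript falls equally, and each pair's efficiency cancels between groups. A no-RT well would cheaply confirm that the DNA contribution is negligible.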